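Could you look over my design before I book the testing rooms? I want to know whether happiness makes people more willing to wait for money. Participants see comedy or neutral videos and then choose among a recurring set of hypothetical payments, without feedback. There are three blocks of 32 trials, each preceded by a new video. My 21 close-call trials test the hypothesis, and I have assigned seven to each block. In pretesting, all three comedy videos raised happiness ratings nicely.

Move all 21 close calls into the first block, push secondary trials later, and preregister the first-block group difference as your primary test. A new video can lift happiness ratings again while its influence on choices dwindles. Your even split could lose a third to a half of the effect, requiring roughly two to four times as many participants. Evidence for that estimate is limited, so if you want to keep the split, pilot it and plot the group difference in waiting by block. Keep it only if that difference holds steady.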